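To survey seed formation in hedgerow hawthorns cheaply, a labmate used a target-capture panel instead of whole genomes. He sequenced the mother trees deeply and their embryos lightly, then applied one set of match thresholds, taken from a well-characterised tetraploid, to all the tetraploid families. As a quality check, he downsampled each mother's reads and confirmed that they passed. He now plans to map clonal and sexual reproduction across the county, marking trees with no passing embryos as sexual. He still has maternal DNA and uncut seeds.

The map is premature. Downsampled reads come from the very library that defined the mother's genotype, so they cannot show how far a second library would disagree. In some genotypes that disagreement is large enough to pass for a father's contribution, despite matching ploidy, depth and reagents. Its cause is unknown, and he should test for it on his panel as follows.

1. He should take one to three aliquots of each mother's DNA through library preparation, capture and sequencing at embryo depth, alongside embryos and known clonal and sexual controls. This matters most, because it shows what a genetically identical sample scores.

2. He should filter to confident biallelic SNPs backed by at least 10–12 reads, at one per kilobase, and score maternal homozygous and heterozygous sites separately. Samples with fewer than 50 of either need more data.

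3. He should inspect the replicates tree by tree. Trees agreeing with the pool can share thresholds, but low scorers need a separate fit. Families with no passing embryos stay off the map until their replicates are in.

4. He should derive thresholds by quantile regression at the fifth percentile of replicates and known clones, checking whether coverage and control type matter. Roughly 5% of clones will miss each threshold.

5. For groups without known clones, he should subtract an allowance from the heterozygous threshold, equal to the ordinary replicates' fifth percentile minus the known clones' fifth percentile.

6. He can then read embryos clearing both thresholds as likely clones, remembering that selfed unreduced eggs may also clear them. Those low only at heterozygous sites are likely selfed, and those low at both are likely outcrossed. Those low only at homozygous sites may come from an outcrossed unreduced egg or a genetically similar mate.

7. He should check odd families and marginal calls against flow cytometric embryo-to-endosperm ratios from the uncut seeds, since even recalibrated sequencing can miss clones.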